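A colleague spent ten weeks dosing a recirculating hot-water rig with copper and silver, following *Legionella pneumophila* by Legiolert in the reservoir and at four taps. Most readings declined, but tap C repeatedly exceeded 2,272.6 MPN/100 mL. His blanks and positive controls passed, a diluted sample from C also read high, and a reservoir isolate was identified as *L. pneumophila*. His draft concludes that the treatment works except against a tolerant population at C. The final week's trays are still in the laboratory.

The draft's conclusion is not yet supported, because nobody has identified what grew from tap C. Other bacteria can make these wells brown or turbid, and one established at a single tap would look just like a tolerant population. It could also grow after dilution and leave the controls unaffected. The reservoir isolate speaks only for the reservoir.

The essential repair is to save the remaining trays and test randomly selected large and small positive wells from every one by species-specific PCR, working at BSL-2. If all n tested wells confirm, the true-positive fraction is at least 0.05^(1/n) with one-sided 95% confidence. Five wells support 55% and ten support 74%, so I would use ten where available.

A tray whose tested wells all confirm can be reported with its most probable number (MPN) and the number tested. After any failure, he should test all its other positives and recalculate from the confirmed large and small wells, or declare it unquantifiable. Multiplying the MPN by the proportion confirmed is invalid, because MPN is nonlinear and saturation provides only a lower bound.

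He should streak PCR-negative wells onto buffered charcoal yeast extract (BCYE) agar, retest the colonies, and use 16S rRNA gene sequencing to name any organism that keeps appearing.

Readings from discarded trays must be labeled presumptive, and the rig needs resampling. About a liter from each location will leave enough to concentrate for BCYE plates and direct qPCR, which he should compare with that location's trays. Saturation with negative plates and only occasional qPCR detections would point to interference. DNA detected without growth could instead come from dead or nonculturable cells.

Only confirmed results should enter his assessment of the dosing. Finding false wells at C would not prove that the treatment succeeded, since *L. pneumophila* could persist there or in the reservoir.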